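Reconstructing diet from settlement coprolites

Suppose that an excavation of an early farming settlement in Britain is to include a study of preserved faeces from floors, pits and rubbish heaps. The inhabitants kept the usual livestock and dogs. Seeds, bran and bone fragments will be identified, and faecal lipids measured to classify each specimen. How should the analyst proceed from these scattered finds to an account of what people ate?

Loose coprolites accumulate wherever people and animals share ground, and their findspots seldom identify the producer. Lipids alone are an insufficient guide: at British Neolithic and Bronze Age settlements, specimens they identify as human can contain abundant dog DNA. Check the host before interpreting diet, even when nothing looks canine.

Shotgun sequence interior material, adjacent sediment and a blank, with about 2–4 million reads as a starting depth. Compare dog and human counts throughout, and assess each host's reads for ancient damage.

| Finding | Reading |
|---|---|
| Human reads are damaged and dog reads are few. | A human source is supported. |
| Dog reads are undamaged or matched by the blank. | Contamination is suggested. |
| Dog reads are similarly abundant in sediment. | The producer is unresolved. |
| Host reads are too few. | The attribution rests on lipids alone. |
| Damaged dog reads far exceed human reads and controls. | A dog is favoured, though eaten dog tissue is possible. |

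In the last case, present both analyses, record the specimen as possibly canine and exclude its contents from the human diet.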